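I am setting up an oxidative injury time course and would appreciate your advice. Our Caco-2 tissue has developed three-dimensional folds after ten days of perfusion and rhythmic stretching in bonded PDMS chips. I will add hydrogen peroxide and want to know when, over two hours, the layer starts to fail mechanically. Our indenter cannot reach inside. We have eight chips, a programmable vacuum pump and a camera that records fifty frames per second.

The natural first attempt is to watch for increasing extension under fixed suction. You would probably get a flat line, since the cells contribute so little stiffness beside the silicone. They can still act as a brake, so build the experiment around the return to rest.

Begin with a pilot, because laboratories disagree on how well this works. Verify that settled strain scales linearly with pressure. Let a 10% stretch stabilize, release it suddenly, and capture at least five seconds. Excluding any immediate snap, fit strain to ε_rest + A·exp(−t/τ) to obtain the retardation time τ. Apply trypsin for about an hour, confirm detachment, and measure again. Look for τ to shorten by roughly a third. If it barely moves, investigate slow venting or immature tissue.

If the pilot works, record several releases before dosing and every fifteen minutes afterward, keeping some chips peroxide-free. Finish by stripping every chip for its own baseline, without altering tubing or valves.

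Failure begins when τ heads toward that baseline by more than the controls fluctuate. Corroborate the timing with junction images.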